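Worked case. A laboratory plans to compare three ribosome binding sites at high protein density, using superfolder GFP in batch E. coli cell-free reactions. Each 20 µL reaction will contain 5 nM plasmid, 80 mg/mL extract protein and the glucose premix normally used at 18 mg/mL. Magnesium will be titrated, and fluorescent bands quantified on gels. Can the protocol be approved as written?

Notice that the supporting recipe is inherited from a much more dilute mixture. Components that act together often have linked optima, so a large change in one can leave another at the wrong level.

In this protocol the inherited level that matters is that of the nucleoside triphosphates (NTPs). Although the mechanism is unresolved, standard amounts can make dense extract yield far less than dilute extract. All three constructs would be underrated, and the weakest might be scored as inactive.

Approval should wait for a titration, because the NTP optimum moves upward with extract concentration. Using one construct, test one, two and three times the usual NTPs at 18 and 80 mg/mL, continuing toward sixfold if yield still rises. Do this with glucose, since each energy source has its own optimum. Retune magnesium, then compare the constructs at the best level for 80 mg/mL, even if it inhibits the dilute control.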